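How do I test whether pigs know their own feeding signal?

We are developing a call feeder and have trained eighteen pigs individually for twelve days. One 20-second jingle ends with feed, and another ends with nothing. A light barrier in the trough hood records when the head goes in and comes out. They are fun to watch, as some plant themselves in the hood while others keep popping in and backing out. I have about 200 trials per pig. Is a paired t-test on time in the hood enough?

Best answer: The pigs that keep popping in and out are the ones your test could shortchange. They may visit far more during the feed jingle while accumulating little time. Others may simply arrive earlier, and a pig can change style as training continues. No single measure, or ratio made from it, covers them all.

1. Calculate three numbers per trial: head entries, percentage of the jingle spent inside, and 20 seconds minus the delay to first entry. Use zero for all three if there was no hood activity. Decide beforehand how to treat a pig already inside, for example by counting its delay as zero.
2. Give each pig its own three-column matrix, with one row per trial and both jingles and all days included. If discrimination appears late, early variation can dominate, so consider a later window shared by all pigs.
3. In each column, subtract that pig's mean and divide by its standard deviation. Do not do this per jingle or per day, which would remove the effects of interest.
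4. Run principal component analysis on each matrix separately, leaving out the jingle labels. The trial score is PC1 = a × z(entries) + b × z(time) + c × z(reversed delay), where a, b and c are that pig's first component loadings. Flip the sign if stronger approach comes out negative.
5. Average PC1 by pig, jingle and day, and run a jingle × day repeated-measures ANOVA. If you add treatment groups, test group × jingle and group × jingle × day in a mixed ANOVA.
6. Analyze and publish the three original measures as well, and use them for overall response levels.

Support for this method comes from one laboratory's rodents, and its false-positive rate is unknown. Look at each pig's loadings and confirm that PC1 follows its clearest raw measure, since it can also pick up drift across days. Scores are only roughly comparable between pigs. Say that a pig hasn't learned its signal only if every measure says so.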